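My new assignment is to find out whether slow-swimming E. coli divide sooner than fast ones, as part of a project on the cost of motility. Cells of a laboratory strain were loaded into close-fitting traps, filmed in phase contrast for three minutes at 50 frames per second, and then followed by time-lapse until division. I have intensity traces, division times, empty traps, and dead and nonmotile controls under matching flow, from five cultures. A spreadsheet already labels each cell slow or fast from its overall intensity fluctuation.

The comparison depends on those labels, so I need to check them first. A confined swimmer can pass back and forth between strong motion and long quiet periods. The spreadsheet's slow group may therefore contain capable swimmers, which could blur or distort a difference in division time. Agreement among cultures would not expose this.

1. From each trap's mean intensity, I will calculate M(t) = SD(window)/SD(empty trap), sliding a window of about 5 seconds.
2. I will process the controls identically, without using them to exclude cells. An early nonmotile cutoff could cost roughly half the low mode.
3. I will pool M with equal weight for every cell. Given two modes, I will fit two Gaussians and take their weighted crossing as the threshold. Without two modes, I will keep motion as a continuous variable.
4. I will plot individual traces to see whether cells visit both levels. If none do, the existing labels can stand.
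5. Otherwise, I will record each cell's slow-spell durations and q, its fraction of windows below threshold. Cells above 0.9 become persistently slow, those below 0.1 persistently fast, and the others switching. This relabeling matters most.
6. Those cutoffs are untested, so I will vary them and the window, then repeat on truncated traces. If the persistently slow group is still shrinking at three minutes, its size is an upper bound and I will request longer videos.
7. Only then will I compare division times among the three classes within each culture. Intervals will come from resampling cultures and cells, because overlapping windows are dependent.

I will report the class fractions with the observation time, mean q as time spent slow, and the number of persistently slow cells that resemble nonmotile controls. The size of the labeling bias is not well established, so I will also show the result under the old labels. Any conclusion concerns motion in these traps, and extending it to free swimming would require unconfined tracking.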